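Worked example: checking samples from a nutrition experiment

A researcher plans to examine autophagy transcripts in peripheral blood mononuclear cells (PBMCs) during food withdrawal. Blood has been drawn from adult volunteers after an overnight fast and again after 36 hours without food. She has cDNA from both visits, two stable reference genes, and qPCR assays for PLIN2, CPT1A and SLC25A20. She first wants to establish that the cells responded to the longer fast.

These PPARα targets can mislead in PBMCs from mice fasted for 24 hours, where Plin2 declines and the other two lack a clear increase. Mouse work therefore relies on reduced expression of the SREBP-1 pathway genes Srebf1, Insig1 and Scd1.

These donors are human, so the usual panel is appropriate. She should calculate ΔCt as target minus mean reference Ct, subtract the overnight value from the 36-hour value to obtain ΔΔCt, and expect 2^(−ΔΔCt) to exceed one. Because findings vary among laboratories, she should check that the increase holds across her own donors.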